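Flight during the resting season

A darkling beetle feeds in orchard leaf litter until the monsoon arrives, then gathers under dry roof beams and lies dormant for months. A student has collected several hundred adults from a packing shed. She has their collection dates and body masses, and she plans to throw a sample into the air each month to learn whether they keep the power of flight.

A beetle flies only when it has both the ability and a reason. Dormant darkling beetles may ignore being thrown, so an entire population of capable fliers can appear flightless. Light and food may also be ignored. Beetles that shelter from rain, however, can still be moved by wetness, and the test should make flight their way out of it.

Stand an earthen tile in a plastic tray, clear of the walls. Add water until the tile is half covered, leaving a wet, exposed surface with water all around. Place about 20 randomly collected adults on it. Report the number flying off out of the number tested, recording those that stay as "no flight" and those entering the water separately. Repeat monthly until after arousal.

There is no established observation time, so time takeoffs in a pilot with dormant adults and fix a cutoff well beyond the slowest.

The method rests on qualitative evidence from one species and misses an unknown share of fliers. It demonstrates takeoff rather than endurance. Only dissection justifies a claim of muscle loss.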